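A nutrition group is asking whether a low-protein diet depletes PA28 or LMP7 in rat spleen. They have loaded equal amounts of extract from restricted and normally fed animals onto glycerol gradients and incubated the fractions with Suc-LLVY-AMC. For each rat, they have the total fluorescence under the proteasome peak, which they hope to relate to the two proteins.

Let nᵢ be the number of particles of type i in the peak, and kᵢ their cleavage rate per particle. The signal is proportional to A = Σnᵢkᵢ, and the measured ratio is R = A(sample)/A(control).

Losing a component can convert particles without removing them. If m particles change type, then R − 1 = m(k_new − k_old)/A(control).

For PA28, R stays near one if the affected particles contribute little or remain similarly active. Retained 19S caps might explain why this can happen in mouse macrophages, but the idea is untested and the evidence slight.

For LMP7, replacement by β5 preserves core numbers, leaving the rate difference to set the outcome. Different laboratories' findings imply a negative, zero or positive difference, and the discrepancy has no known cause.

Thus R cannot be solved for the amount of either protein. It follows that each spleen extract needs blotting for both PA28β and LMP7. Because rat tissue may differ, the group should also measure R in matched wild-type and knockout material, prepared identically, before attaching meaning to any cutoff.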